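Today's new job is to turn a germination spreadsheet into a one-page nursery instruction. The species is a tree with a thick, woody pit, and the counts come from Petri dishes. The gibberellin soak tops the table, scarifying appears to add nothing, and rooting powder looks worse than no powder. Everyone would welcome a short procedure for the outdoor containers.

I am tempted to write "soak and sow," but none of these seeds experienced drainage. Once watering starts, gibberellin alone could fail, perhaps leaching away outside an intact pit, and the steps I want to delete could prove valuable together. I can only find out in our own soil. So I will first set up routinely watered containers with untreated pits, each step alone, scarification with gibberellin, and the complete sequence, using around 70 pits apiece. I will give them two months at minimum and write the instruction around the best yield of living seedlings.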